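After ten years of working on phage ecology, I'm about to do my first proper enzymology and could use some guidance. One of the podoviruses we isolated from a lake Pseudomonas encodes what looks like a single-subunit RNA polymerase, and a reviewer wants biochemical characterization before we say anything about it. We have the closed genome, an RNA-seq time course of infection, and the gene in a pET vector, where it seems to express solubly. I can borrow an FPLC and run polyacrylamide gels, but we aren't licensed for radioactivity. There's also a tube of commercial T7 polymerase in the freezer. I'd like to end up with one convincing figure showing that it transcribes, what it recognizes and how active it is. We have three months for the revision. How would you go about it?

I'd build the figure around run-off transcription on urea gels stained with SYBR Gold.

1. In month one, purify by nickel affinity (N-terminal tag) and heparin, alongside a catalytic aspartate mutant to exclude contaminating activity.
2. Meanwhile, find repeated intergenic motifs upstream of middle and late RNA-seq transcripts. Make PCR templates giving 200 to 300 base run-offs.
3. In month two, try 100 nM enzyme, 25 nM template, 1 mM each NTP, 40 mM Tris pH 8, 10 mM magnesium chloride, 2 mM spermidine and 5 mM DTT for 30 minutes at 25 °C, then DNase-treat. Also try 40 mM MES pH 6.5 in place of Tris, since some phage polymerases are much more active there, and refine the pH in half units.
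4. Finish with panels showing wild type versus mutant, promoter mutations and T7 swaps, and triplicate Qubit time courses beside T7, each at its best pH.

If no motif works, transcribe phage DNA and map starts by 5′ RACE.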